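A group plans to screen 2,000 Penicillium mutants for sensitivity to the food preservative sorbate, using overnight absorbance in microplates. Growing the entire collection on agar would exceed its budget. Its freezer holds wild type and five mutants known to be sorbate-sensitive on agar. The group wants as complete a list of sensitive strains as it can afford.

Question 1. What could the plan overlook?

Answer. In Neurospora crassa, mutants plainly sensitive to furfural on agar can match wild type in static microplates. With Penicillium and sorbate, I'd call that only a suspicion, but one worth checking before discarding hundreds of strains.

Question 2. What is an affordable check?

Answer. Grow wild type and the five known mutants in triplicate in both formats. Include no sorbate, the intended screening dose, and doses that inhibit wild type equally in the two formats. Follow colonies for several days and compare treated-to-untreated extension ratios. Score germination, lag and growth separately, because a mutation can affect only one. The known mutants are essential, as agreement among normal strains reveals little about missed hits.

Question 3. When can the group trust the wells?

Answer. It needs a liquid dose that exposes all five mutants. If it finds one, it should screen at that dose with agar spot checks. Otherwise, it should leave normal-looking strains unclassified and test them on agar as funds allow.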